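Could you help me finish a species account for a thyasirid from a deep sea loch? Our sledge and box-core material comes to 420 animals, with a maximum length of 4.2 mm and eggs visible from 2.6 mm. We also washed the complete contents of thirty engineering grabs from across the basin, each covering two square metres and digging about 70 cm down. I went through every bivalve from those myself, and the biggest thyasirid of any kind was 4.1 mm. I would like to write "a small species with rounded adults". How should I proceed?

The usual approach is to treat the biggest mature shells as full grown, and its weakness is that sledges and box cores can overlook larger, differently shaped animals at every site. Those animals might sit below the sampled layer or be too thinly scattered to catch, and carrying eggs does not mean that growth has ended.

Your grabs answer that concern. They removed sixty square metres of seabed to about 70 cm and gave essentially the same maximum. Because you checked every bivalve, a large form has not been set aside as another species. You can follow normal practice.

Measure length, height and inflation across the size range. Photograph several of the largest intact specimens from the outside, inside and above, and base the adult description on them, adding a few juveniles for comparison. Give 4.2 mm as the maximum and 2.6 mm as the smallest egg-bearing length, and list all three gears with their penetration in your methods. Then use "a small species with rounded adults" just as you proposed.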